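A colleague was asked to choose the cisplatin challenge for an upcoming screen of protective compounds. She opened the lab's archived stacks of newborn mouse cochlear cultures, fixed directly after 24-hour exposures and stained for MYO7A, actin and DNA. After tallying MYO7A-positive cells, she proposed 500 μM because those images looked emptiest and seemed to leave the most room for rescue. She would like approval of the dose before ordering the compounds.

The proposed dose is one at which hair cells can lose nearly all their MYO7A staining yet stay in place. Suppressed protein production is the likely reason, and a day without cisplatin brings most of the signal back. A screen built on these tallies could have almost no hair cell death to prevent, and its hits might merely preserve staining.

Approval should wait for a recount. In matched basal segments, she should credit a hair cell wherever an actin-labeled bundle or cuticular plate has an intact nucleus below it, even if the MYO7A channel looks blank. Vacant positions are missing cells, and fragmented hair cell nuclei mark dying ones. She should then plot intact cells per 100 μm against concentration and pick a dose giving clear but partial physical loss.

About 100 μM is a sensible starting point. Expect true loss to increase up to roughly 250 μM and largely vanish at 500 μM, although this pattern has limited support and needs checking in her images. Any hit should also be assessed after a 24-hour washout, when apparent protection can disappear.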